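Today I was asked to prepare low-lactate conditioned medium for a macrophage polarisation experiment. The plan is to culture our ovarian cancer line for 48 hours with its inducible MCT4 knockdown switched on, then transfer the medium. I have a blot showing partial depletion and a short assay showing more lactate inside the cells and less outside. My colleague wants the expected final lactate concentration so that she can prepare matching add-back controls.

I cannot simply scale the short assay to 48 hours. Retained lactate drives export harder, so output may recover and leave our medium nearly as rich in lactate as the control. Pancreatic lines can behave that way, although output can remain low in breast and osteosarcoma lines. With such mixed evidence, I have to check ours.

The blot does not give me permeability. I will equilibrate dye-loaded cells with 30 mM lactate, remove it quickly, and record intracellular pH (pHi). Permeability is the initial pHi slope times separately measured intrinsic buffering capacity, divided by [H⁺]in × 30 mM × 10^(pHi − loading pH).

Then I will sample lactate across the full 48 hours at matched density, volume and buffering, following both medium pH and pHi. If late slopes match despite lower permeability, this knockdown will not supply what she needs. If they fall in proportion at constant pHi, export is probably limiting. If pHi falls, I will acidify control cultures to see whether that alone explains the loss.

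Her add-back amounts will come from assaying the harvested medium.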